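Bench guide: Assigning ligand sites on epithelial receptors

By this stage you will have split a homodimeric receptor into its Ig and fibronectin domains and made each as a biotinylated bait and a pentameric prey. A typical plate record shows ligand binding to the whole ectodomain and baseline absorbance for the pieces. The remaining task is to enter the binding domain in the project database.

Measure every piece by surface plasmon resonance, including those negative in both plate orientations, because such pieces can retain essentially full affinity.

1. Immobilise the pieces, whole ectodomain and tag-only reference in equimolar amounts, so that the surfaces are comparable.
2. Inject freshly gel-filtered monomeric ligand at 0.1 to 10 times the intact KD, since multimers inflate affinity.
3. Record any domain showing specific, saturable, near-intact binding as the main site. This outweighs its plate result.
4. If none binds, check folding and oligomeric state, as the chip may miss sites too. Only then engineer dimers or domain pairs.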